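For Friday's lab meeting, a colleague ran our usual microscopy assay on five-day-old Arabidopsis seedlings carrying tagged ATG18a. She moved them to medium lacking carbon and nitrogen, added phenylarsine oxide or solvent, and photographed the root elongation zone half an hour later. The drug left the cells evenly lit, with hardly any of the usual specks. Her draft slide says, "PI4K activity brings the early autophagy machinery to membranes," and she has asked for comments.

For now, the slide should say that the drug prevents detectable puncta. A speck appears only when enough molecules gather to outshine their surroundings. If membranes stall while still tiny, the machinery could be fully bound, or even enriched, and give these same pictures.

The most useful addition is a fractionation of roots treated exactly like those she photographed.

She should harvest fed, starved solvent and starved drug samples, keeping her half-hour time point because later turnover lowers lipidated ATG8. After grinding in cold, detergent-free sucrose buffer, she should run two 15-minute clearing spins at 1,600 × g, set aside some lysate, and centrifuge the remainder for 20 minutes at 137,000 × g.

Next, she should blot lysate, supernatant and pellet for ATG18a and the ATG12–ATG5 conjugate, checking that PIP2;7 pellets and UGPase stays soluble. For each repeat, dividing the drug pellet's target/PIP2;7 ratio by the solvent pellet's ratio gives relative membrane association.

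Lipidation needs its own 13% gel with 6 M urea, including an atg5 null extract to show which band is ATG8–PE. Following that band over time, with and without concanamycin A, helps separate slower formation from faster removal.

Her recruitment idea gains support if the proteins leave the pellet while lysate levels hold, although poor retention would also fit. If they remain or build up as ATG8–PE declines, the block probably comes after binding and no later than lipidation. If lipidation survives too, she should consider defective assembly.

Pelleting does not prove phagophore localization. A detergent control can test for aggregates, and immunogold electron microscopy can address location. Finally, phenylarsine oxide has other targets, and the evidence that early proteins stay bound without PI4K activity rests on this inhibitor alone. Before naming the kinase, she should check root viability, verify PI4P loss with a reporter, and repeat the measurements in a kinase knockdown.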